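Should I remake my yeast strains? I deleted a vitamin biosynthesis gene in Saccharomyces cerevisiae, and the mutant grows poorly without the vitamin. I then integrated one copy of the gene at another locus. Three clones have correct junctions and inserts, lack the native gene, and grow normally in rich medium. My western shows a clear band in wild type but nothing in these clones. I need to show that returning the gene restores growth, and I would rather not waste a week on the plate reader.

Cells can need much less of an enzyme than a western can detect. Your wild-type band shows only that wild-type amounts are visible, so an empty lane may conceal enough enzyme for normal growth. Keep all three clones, and provisionally expect them to grow about as well as wild type.

Grow them without the vitamin beside wild type and the deletion mutant, from similar starting densities, in at least three independent experiments. Choose the comparison time beforehand and divide each reading by its starting value. From these fold changes, calculate rescue as (complement − mutant)/(wild type − mutant). Zero means no rescue and one means full rescue. Accept a clone that reproducibly outgrows the mutant and approaches wild type, but report all three.

Describe expression separately, using a long exposure beside the mutant and dilutions of wild-type lysate to estimate your detection limit. The minimum amount your enzyme needs to reach is unknown, so rescue is not guaranteed. The growth curves will tell you whether anything needs remaking.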